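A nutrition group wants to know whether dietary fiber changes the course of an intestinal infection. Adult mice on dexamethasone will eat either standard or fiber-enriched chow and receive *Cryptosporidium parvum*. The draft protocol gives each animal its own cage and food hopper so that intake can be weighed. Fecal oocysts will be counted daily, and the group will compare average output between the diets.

Mean output is roughly p × a, where p is the fraction shedding and a is output per shedder. Isolation can lower p from above nine-tenths to about three-fifths, and overall output severalfold or more. Both diets then crowd toward the detection limit, obscuring any difference. Grouping in fours instead inflates variance by 1 + 3ρ, where ρ is the cagemate correlation, and extra cages can repay that cost. Therefore house in fours, randomize diets and weigh food by cage, and separate mice only briefly for pellets. Evidence is sparse and diet responses are untested, so pilot control shedding first.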